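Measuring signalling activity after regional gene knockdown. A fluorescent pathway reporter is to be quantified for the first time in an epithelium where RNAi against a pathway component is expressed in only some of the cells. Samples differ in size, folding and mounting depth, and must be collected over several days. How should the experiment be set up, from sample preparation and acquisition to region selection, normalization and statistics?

Measure the reporter in knockdown and untargeted cells separately, and compare each with the matching region of control RNAi samples processed alongside. A within-sample ratio cancels most variation in depth, preparation and day, but only measures the knockdown if the untargeted cells are unaffected.

1. Mark RNAi cells with a separate fluorophore. Include a neutral hairpin, a second targeting hairpin and a reporter-negative sample. Allow time for turnover, as stable GFP lags behind signalling.

2. Match stages and process every genotype each day. Fix identically, for example in 4% formaldehyde for 20 minutes, and mount in one orientation with spacers.

3. Set exposure on the brightest pilot sample, leaving headroom, then lock the settings. Collect sequential channels as 12- or 16-bit stacks.

4. Draw regions blind to genotype, using the marker and anatomy with the reporter hidden. Match position and depth, exclude folds, and analyse border cells separately, since neighbours may respond.

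5. Take background-subtracted means from equivalent slices, avoiding maximum projections, and normalize each region to that day's controls. If the untargeted region is unchanged, also calculate one log ratio per sample. If it rises, check ligand expression. In the fly wing disc, for example, Stat92E or domeless RNAi raises the ligand Upd and activates untargeted cells, so the ratio exaggerates the knockdown.

6. Start with 10 to 15 animals per genotype over at least three independent crosses or preparations. Treat the animal as the replicate, fit genotype with day as a blocking factor, and plot every point with the effect size and confidence interval.

If folds are unavoidable, segment cells in 3D and compare those at matching depths.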